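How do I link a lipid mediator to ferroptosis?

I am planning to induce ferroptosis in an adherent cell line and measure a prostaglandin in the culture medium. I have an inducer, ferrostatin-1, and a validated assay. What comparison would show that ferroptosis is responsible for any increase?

Most people would add ferrostatin-1 and look for a return to untreated levels. That can mislead, as the drug may also cut normal prostaglandin production. Give it to uninduced cells as well, and ask whether induction still raises the mediator above that baseline. The fold increase should shrink to about one, clearly below the increase without inhibitor. Test this as an interaction in a two-way ANOVA on logged concentrations. To claim release, induced wells must also exceed both untreated wells and incubated cell-free medium, because lost consumption can mimic secretion.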